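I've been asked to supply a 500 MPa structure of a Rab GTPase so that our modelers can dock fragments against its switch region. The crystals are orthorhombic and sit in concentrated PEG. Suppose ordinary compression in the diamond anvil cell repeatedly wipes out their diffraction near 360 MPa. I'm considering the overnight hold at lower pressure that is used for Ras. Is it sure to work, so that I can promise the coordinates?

No, it isn't. The benefit is known only qualitatively, in trigonal H-Ras·GppNHp crystals in concentrated PEG at room temperature. Those lose diffraction on a continuous ramp, yet diffract well above the transition after a night below it. My protein and packing differ, and since the cause is unknown, I can't argue from family resemblance.

Still, repeating the same ramp would leave me with blank images and the modelers with nothing to dock against. Calling 360 MPa the limit would be premature too, because I'd have tried only one pressure history. A reproducible failure is just the circumstance in which the hold deserves a night.

I'll take a fresh crystal to 240 MPa, since two-thirds of the failure pressure is a reasonable first guess. It will stay there overnight and go to 500 MPa in the morning.

If it gives usable data, I'll build that night into our beamtime. If not, I'll move to a much slower ramp, another medium or another crystal form. I'll promise coordinates only once I see diffraction at the target.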